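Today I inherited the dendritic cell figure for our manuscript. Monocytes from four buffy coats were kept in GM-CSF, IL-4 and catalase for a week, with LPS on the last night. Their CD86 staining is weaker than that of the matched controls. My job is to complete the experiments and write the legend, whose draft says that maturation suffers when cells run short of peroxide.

Cells kept in catalase for days can show more intracellular oxidant signal even as medium peroxide falls, apparently by raising production. Our legend could therefore be backwards. The evidence for this is thin, so I'll check our own cultures, pairing Amplex UltraRed on supernatants with background-subtracted CellROX on cells. Then I'll give both arms vehicle, DPI or MitoQ, at doses that lower the signal without harming viability. If CD86 recovers, I'll implicate increased intracellular oxidants. If suppression imitates or worsens the defect, the draft's reading gains support.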